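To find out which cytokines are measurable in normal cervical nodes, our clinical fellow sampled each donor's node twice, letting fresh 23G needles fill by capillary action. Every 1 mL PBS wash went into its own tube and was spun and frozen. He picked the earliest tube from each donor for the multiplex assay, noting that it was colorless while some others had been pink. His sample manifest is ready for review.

Submit the first wash of each second pass, unpooled. Choosing by clarity overlooks recovery: washing dilutes the needle's contents about a hundredfold, and initial passes tend to give sparser, more erratic profiles. Pinkness alone does not mean that blood supplies the signal. To test that, collect each donor's finger-prick blood in a matching needle, wash it out with 1 mL of PBS, and process it identically. Proteins detected only in the aspirate argue against carryover. The advantage is not firmly established, so he should also run both passes for several donors.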